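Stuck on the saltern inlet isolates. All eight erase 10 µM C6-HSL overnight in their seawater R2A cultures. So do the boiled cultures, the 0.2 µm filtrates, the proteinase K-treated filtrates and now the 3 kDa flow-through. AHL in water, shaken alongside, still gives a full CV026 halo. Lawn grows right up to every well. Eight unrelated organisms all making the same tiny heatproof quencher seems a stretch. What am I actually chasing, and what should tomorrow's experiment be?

You're most likely chasing the medium. Seawater R2A can abolish the CV026 response to 10 µM C6-HSL with no cells present, which your water control wouldn't show. Alkaline ring opening or interference with the reporter could be responsible, and either could survive boiling, proteinase K and both filters. Growth on peptides also releases ammonia, and at around pH 8 and above, much of your C6-HSL can ring-open overnight.

Tomorrow, incubate 10 µM C6-HSL as usual in sterile seawater R2A, PBS and water. If only the R2A loses its halo, you have your answer. Measure the pH of the medium and spent cultures, and include medium and filtrates both untouched and adjusted to pH 6.5 with 50 mM MES, rechecking before plating. Rescue points to pH, but buffering may not be enough.

To test for ring opening, take an inactivated sample to pH 2 with HCl overnight and return it to about 6.5 just before assaying. Acid recloses rings opened by alkali or lactonase, restoring much of the halo.

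Keep the isolates, since this could be hiding a real quencher. Grow them in R2A, then pellet, wash and resuspend in PBS with 10 µM C6-HSL. Sample at 0, 4 and 24 hours alongside boiled cells, and pursue any that remove AHL only when unboiled. Score only if the incubated cell-free PBS control gives a strong halo and the final pH is below 7.5. Washing discards secreted enzymes and PBS may stress saltern isolates, so negatives aren't conclusive. If they need buffered seawater, test it without cells first.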